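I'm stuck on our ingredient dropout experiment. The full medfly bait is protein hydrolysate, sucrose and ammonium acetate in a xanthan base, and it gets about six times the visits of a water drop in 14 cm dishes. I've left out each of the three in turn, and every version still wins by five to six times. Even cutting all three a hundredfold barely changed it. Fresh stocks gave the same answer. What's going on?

My best bet is the xanthan base, which is in every bait but missing from the control. It may stay moist or accessible longer than water, be more visible, or carry an odour of its own.

Run these side by side, about six dishes each:

1. Test xanthan alone against water. Another sixfold win shows that the base is enough.
2. Test the full bait against xanthan alone to see what the ingredients add.
3. Test water against water, placed as usual, to expose any side bias.

Watch some footage too, checking whether the water dries up or any tracker counts glints as flies.

If the base wins, repeat the dropouts against xanthan, giving flies water beforehand and scoring feeding time. If everything still ties, use larger cages, since odour can fill a small dish.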